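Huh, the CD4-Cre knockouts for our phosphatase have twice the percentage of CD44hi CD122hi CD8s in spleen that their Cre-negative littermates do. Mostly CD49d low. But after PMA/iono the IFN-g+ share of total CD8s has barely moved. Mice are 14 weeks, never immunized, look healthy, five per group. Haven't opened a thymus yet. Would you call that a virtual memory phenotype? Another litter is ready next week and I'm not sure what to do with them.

I'd call it virtual memory-like for now. Ly49+ regulatory CD8s and IL-4-driven innate CD8s from the thymus share that gate, and losing naive cells could also double the percentage.

Next week, take thymus and spleen from both genotypes and get absolute counts. Stain for CD44, CD122, CD49d, Ly49 (clone 14B11) and Eomes, adding PLZF and CD1d tetramer for thymus. Excess Eomes-high mature CD8 single positives with more PLZF+ cells suggest the IL-4 route. A normal thymus favors peripheral expansion, or naive loss if memory-phenotype numbers are unchanged. Mixed marrow chimeras can later test whether it's cell intrinsic.

The flat IFN-g could mean the extra cells respond poorly or are Ly49+ Helios+ regulatory cells, which tend to make little. That may not hold everywhere, so check Helios and IFN-g in Ly49+ and Ly49-negative CD44hi CD49dlo cells separately. Compare 4 hours of PMA/iono with overnight IL-12 plus IL-18 (10 ng/ml each), including brefeldin A for the final 4 hours.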